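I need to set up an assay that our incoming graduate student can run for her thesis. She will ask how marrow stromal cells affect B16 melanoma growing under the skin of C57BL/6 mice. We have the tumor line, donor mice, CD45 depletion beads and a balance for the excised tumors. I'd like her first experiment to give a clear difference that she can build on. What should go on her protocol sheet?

My instinct is to load in plenty of stroma so that she can't miss the effect, but that is how she could miss it. In this model, one fresh stromal cell per ten melanoma cells reduces growth, equal numbers barely do, and two per melanoma cell leave growth about where it is without stroma. If she starts high and troubleshoots by going higher, she could spend months deciding that active cells do nothing.

So the stromal dose goes at the top of the sheet: 10⁵ stromal cells with 10⁶ B16 cells. That is a working mix, though not a known optimum. Labs also differ in their results here, so her first run should check the pattern in our hands.

1. She will flush the donor marrow and deplete the CD45-positive immune cells. She can use what remains fresh, with no further purification or expansion.
2. She will count that one preparation and divide it between the two stromal groups.
3. Every recipient will get 10⁶ B16 cells under the skin. The control group gets nothing more, the low group gets 10⁵ stromal cells mixed in, and the high group gets 2 × 10⁶.
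4. At about two weeks, she will remove and weigh the tumors.
5. If the low group's tumors are smaller than those of both other groups, the pattern holds for us.

I should warn her that the suppression is partial. She will still find tumors in the low group, and she shouldn't take that for a failed injection mix.

The sheet also needs a troubleshooting line. If a stroma-rich mix ever gives no effect, she should leave the B16 number alone and cut the stroma. I don't want her shifting the ratio by adding tumor cells, because it isn't settled whether the ratio or the absolute stromal number counts.

I'll book the three-group run as her first experiment, with one per ten as the default for the project.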